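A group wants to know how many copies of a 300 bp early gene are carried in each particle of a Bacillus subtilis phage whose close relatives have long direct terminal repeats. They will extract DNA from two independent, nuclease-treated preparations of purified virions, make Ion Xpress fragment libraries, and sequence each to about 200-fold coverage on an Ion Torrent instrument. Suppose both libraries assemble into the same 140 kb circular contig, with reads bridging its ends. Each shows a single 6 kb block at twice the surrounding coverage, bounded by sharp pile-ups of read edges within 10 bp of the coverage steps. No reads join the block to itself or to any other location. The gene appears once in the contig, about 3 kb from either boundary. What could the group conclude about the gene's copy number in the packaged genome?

An assembler collapses identical sequences, so a gene that appears once in a contig need not occur once in a particle. Nor does a circular contig require a circular molecule. A linear genome with the same sequence at both ends assembles into a circle, bridging reads included, with the repeat represented once at double depth. The copy number therefore depends on what produced the 6 kb block.

Could the extra reads come from DNA that was never packaged? Replication intermediates and host DNA are plentiful in a lysate, but purification and nuclease treatment should remove nearly all of them. Any residue would be unlikely to double the same interval in two independent preparations. Amplification and Ion Torrent sequencing can distort coverage reproducibly, but those biases largely follow base composition and would not explain a twofold block with read edges piled at both boundaries. Physical ends would, because fragmentation cuts at many positions while every genome contributes the same termini.

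An internal duplication would also double the depth. However, tandem copies would yield reads joining the block to itself, as would a separate 6 kb circle, and a copy elsewhere would yield new flanking junctions. At 200-fold coverage, these could hardly be missed twice. Headful packaging deserves consideration because it can duplicate a region in only some particles, but its imprecise cuts typically give at most one sharp boundary. Here there are two, as expected from the long terminal repeats of the phage's relatives.

The gene's position leaves little room for a partial copy. It is 300 bp long and about 3 kb from either boundary, so neither a 10 bp uncertainty nor slight trimming during end repair affects its inclusion.

The group can conclude with high confidence that the packaged genome is a linear molecule of about 146 kb carrying two copies of the gene, one in each 6 kb direct terminal repeat. Bulk sequencing cannot exclude rare aberrant particles, but the conclusion needs no further experiment.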